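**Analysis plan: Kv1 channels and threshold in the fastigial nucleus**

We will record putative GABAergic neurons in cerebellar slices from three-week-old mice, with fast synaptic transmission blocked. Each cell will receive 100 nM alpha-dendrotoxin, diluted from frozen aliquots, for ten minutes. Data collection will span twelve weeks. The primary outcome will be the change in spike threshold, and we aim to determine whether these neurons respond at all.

We will compare averages of at least 50 spikes before and during toxin, at interspike voltages matched by current injection. The expected shift averages only about 1.5 mV, and frozen dendrotoxin appears to weaken over weeks in this preparation despite recommended handling. Pooling regardless of stock age could therefore hide a real effect, whatever the sample size.

Each recording will carry its stock's age. Stock will be replaced at about four weeks, an operational limit rather than a demonstrated shelf life. Nulls from older or undated stock will be classed as inconclusive unless supported by a positive control or replication with fresh toxin.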